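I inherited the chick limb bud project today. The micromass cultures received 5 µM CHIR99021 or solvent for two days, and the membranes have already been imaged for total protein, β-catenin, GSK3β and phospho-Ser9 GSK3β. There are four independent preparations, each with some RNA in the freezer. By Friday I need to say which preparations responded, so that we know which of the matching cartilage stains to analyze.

A rushed answer could reject good preparations for having uneven GSK3β, or announce extra phosphorylated protein on the strength of phospho/total alone. Both mistakes assume that the inhibitor leaves its target's abundance alone. Yet CHIR99021 can deplete GSK3β, and a day at 10 µM does so in SH-SY5Y cells. If my denominator shrinks, the ratio climbs even with a flat phospho band.

So I need the total-protein stain as my reference. I will divide each of the three bands by its lane's stain, then divide that value by its counterpart in the solvent lane. A preparation counts as responding if loading is similar and β-catenin rises beyond the spread among controls. Less GSK3β will not disqualify it. Ser9 gets no vote, since inhibition does not depend on it, and any ratio goes beside its two components.

I don't know whether these cultures lose GSK3β, or how much, so I won't demand a loss either. I'll measure AXIN2 in the frozen RNA, then check that my cutoff admits confirmed responders and excludes solvent-only pairs.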